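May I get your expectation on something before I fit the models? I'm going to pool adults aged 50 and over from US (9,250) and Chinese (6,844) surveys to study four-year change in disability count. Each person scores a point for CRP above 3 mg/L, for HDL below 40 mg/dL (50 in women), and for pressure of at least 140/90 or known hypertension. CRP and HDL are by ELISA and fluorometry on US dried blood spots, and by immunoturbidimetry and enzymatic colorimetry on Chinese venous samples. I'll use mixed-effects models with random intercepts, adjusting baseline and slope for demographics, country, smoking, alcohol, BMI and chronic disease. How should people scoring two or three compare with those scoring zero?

Let's follow the blood to the score. In China, we separate the cells and measure CRP and HDL in the liquid. In the US, we dry whole blood, store it, punch it and elute it. Red cells occupy part of the volume, some analyte stays on the paper, and some degrades, with HDL particularly awkward to recover. Raw spot values therefore need not match venous values, and a country term cannot move someone back across a cutoff.

How much would that matter? If spots read CRP low, some true ones become zeros and some twos become ones. But spot CRP generally preserves people's ranking well, blood pressure bypasses the paper, and moving from two to zero takes two errors in the same person. To erase our contrast, the score would have to be nearly uninformative, and we would still have the Chinese sample. Some blurring is much likelier. We should use venous-equivalent values where available and be cautious about interpreting a difference in effect size between countries.

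Next we follow the person to the disability count. Those who die or become too ill to answer leave their decline unrecorded, and they will disproportionately be high scorers. As a rough illustration, losing an extra 5% of that group, each worsening by one point more than those retained, hides 0.05 points. That would trim a difference of a few tenths without reversing it. Meanwhile, inflammation and vascular risk plausibly lead to stroke, heart disease and lost mobility, although adjusting for BMI and chronic disease absorbs part of that signal.

So we should expect people scoring two or three to accumulate disability modestly faster than those scoring zero, probably with the largest but least precise difference at three. We will read that from a positive score-by-time interaction, whose size is likely to be somewhat conservative.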